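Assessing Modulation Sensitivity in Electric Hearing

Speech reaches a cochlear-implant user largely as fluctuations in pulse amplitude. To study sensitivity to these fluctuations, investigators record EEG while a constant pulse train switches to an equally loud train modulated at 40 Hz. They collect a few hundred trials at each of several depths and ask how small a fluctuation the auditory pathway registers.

Analyze the steady-state response during the modulation. The cortical response to the switch is usually absent below full depth, even when modulation is encoded, so its growth curve yields thresholds that are too high or undefined.

First exclude implant artifact. Sample fast enough to separate pulses, interpolate across each, and regress unwrapped phase lag in degrees on modulation frequency (34, 37, 40 and 43 Hz). Slope/360 should be 0.030–0.050 seconds, with values near zero indicating contamination. Then apply Hotelling's T² to the trials' complex 40-Hz coefficients. The smallest depth reaching p < 0.05 is an upper bound on encoding threshold, unvalidated against perception.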